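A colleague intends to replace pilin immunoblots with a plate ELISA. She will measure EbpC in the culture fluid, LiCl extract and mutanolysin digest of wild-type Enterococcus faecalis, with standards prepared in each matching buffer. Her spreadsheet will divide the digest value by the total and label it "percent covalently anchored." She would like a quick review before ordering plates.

A pilin can end up in the wall digest even when the cell has no sortase to anchor it. Mostly monomeric EbpC does so in exponentially growing OG1RF ΔbpsΔsrtA, while remaining undetectable in the medium and in mild SDS and LiCl washes. An ELISA measures the same kinds of fractions as a blot, so its precision cannot turn the digest's share into a measure of covalent bonding.

The main revision is to put a matched strain lacking all sortases on every plate. She should assay all its fractions beside those of the wild type, normalized to optical density multiplied by culture volume. She should also include a buffer-only treatment, verify extraction with a known washable protein, and correct any lysis revealed by a cytoplasmic marker.

A shift toward the mutant's culture fluid or wash would support sortase-dependent anchoring, even if its digest still reads high. Matching distributions would justify only tight cell association. The order should go ahead with wells added for the mutant and the column renamed "percent released by wall digestion."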